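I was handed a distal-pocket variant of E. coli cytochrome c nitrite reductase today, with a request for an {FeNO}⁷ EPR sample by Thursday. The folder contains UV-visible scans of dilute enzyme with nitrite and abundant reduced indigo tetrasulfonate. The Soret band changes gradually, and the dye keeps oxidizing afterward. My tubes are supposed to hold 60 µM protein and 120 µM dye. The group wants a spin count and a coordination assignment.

Continued dye oxidation suggests turnover: NO leaves, and fresh electrons remake the nitrosyl. My two equivalents cannot sustain that. Simply concentrating the mixture could cost me half to two thirds of the signal. Above all, I need plenty of free NO after the reduction, so that rebinding outcompetes loss.

The gradual Soret change matters too. The reduction is probably uphill and gets dragged along as the proximal ligand slowly lets go. Extra dye is unlikely to hurry that, so I should budget well over an hour.

First I'll make 20 mM DEANO (diethylamine NONOate) in oxygen-free dilute NaOH, keeping the pH at least 11 so it holds its NO until it meets buffer.

My amounts and times are only starting values, so I'll do a practice run at the same ratios with 10 µM protein in a capped 1 mm cell. I'll watch for absorbance to stop rising at 375–380 nm and falling near 410 nm after the donor goes in. The dye band would mislead me because it also tracks turnover.

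For the real preparation, I'll combine 60 µM variant, 2 mM nitrite and 120 µM electrochemically reduced dye in anaerobic 50 mM HEPES at pH 7. At half an hour I'll freeze one 300 µL portion. Another gets 30 µL of DEANO, giving about 1.8 mM donor and 55 µM protein. It sits capped for an hour, or as long as the practice run indicates, before I freeze it without admitting air.

On Thursday I'll compare double integrals with Cu-EDTA near 100 K, below saturation. Full occupancy would mean about 55 µM spins, and the two tubes should differ mainly in intensity. I'll look for the five-coordinate triplet at g = 2.01 with its broad companion near 2.07, and fit any six-coordinate share in both. My report must say that this species may not be a catalytic intermediate.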